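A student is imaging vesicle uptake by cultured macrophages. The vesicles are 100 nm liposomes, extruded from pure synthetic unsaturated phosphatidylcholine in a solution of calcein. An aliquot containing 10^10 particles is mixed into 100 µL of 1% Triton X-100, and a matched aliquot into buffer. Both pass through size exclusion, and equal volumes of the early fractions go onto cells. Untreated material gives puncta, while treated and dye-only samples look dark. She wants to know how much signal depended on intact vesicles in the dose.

Start with what can carry fluorescence through the column. Cellular signal is the sum of background, dye delivered in vesicles, and dye delivered on other large particles.

With ultracentrifuged cell-derived vesicles labeled with CFSE, both particle terms can survive a short detergent treatment. Some vesicles may resist lysis, and protein aggregates bind the dye covalently. The treated sample then cannot be assumed to be blank.

Here the vesicles are made from pure synthetic lipid around a soluble dye. There is no protein to form labeled aggregates, and these fluid bilayers dissolve readily in excess Triton. The mixture supplies about 10^18 detergent molecules for 10^15 lipids, a thousandfold excess. Released calcein is small and elutes late, so treatment removes the vesicle term and leaves background.

She can therefore read the control in the usual way. She should measure area above a threshold set from the blanks and calculate the dependent fraction as (untreated − treated) / (untreated − dye-only). A value near one means that essentially all the signal required intact liposomes in the dose.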